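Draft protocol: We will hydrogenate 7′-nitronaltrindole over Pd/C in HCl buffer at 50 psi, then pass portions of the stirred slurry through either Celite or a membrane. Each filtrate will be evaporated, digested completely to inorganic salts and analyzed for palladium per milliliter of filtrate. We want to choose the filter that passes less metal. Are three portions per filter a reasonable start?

Comments: A catalytic step feeds straight into analysis here, with no check on what it made. Energetic treatments can create unexpected forms, much as collisions in a mass spectrometer make certain methyl-free alkaloids shed methyl, probably by rearrangement. Indeed, this reduction in HCl can give a monochlorinated amine (+34 Da), probably on the phenol ring, which is why acetic acid is preferable when making the amine for coupling.

To mislead, however, that byproduct must be counted or used as the intended compound. Your digestion destroys both, and both filters receive the same slurry. Chlorination may occur, but the comparison stands, so keep the HCl and proceed.

1. Filter three equal portions each way, keeping the catalyst cakes wet.
2. Digest the filtrates alongside a reagent blank.
3. Compare mean palladium levels against the scatter between replicates.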